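Dear colleague,

A fungal colony can grow on a plate of minimal medium while being unable to make a nutrient that the recipe omits. After genetic transformation, the plate also carries bacteria and untransformed fungus, which may be feeding it. Its defect goes unnoticed until it is purified and grown alone.

The wider point is that leaving something out does not make it absent. Living neighbours may provide it, and make unlike strains look alike. Now to your project.

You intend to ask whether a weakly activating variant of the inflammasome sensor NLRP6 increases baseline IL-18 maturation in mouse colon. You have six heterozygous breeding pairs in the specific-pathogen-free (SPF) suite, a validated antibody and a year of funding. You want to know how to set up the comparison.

Your mice have neighbours too. As the plate's other residents may supply a nutrient, gut commensals supply a stimulus for IL-18, to wild types as well as mutants. Even perfect littermate controls could therefore make your variant seem inert. This is the likely story for one mild NLRC4 mutant, though for NLRP6 it is only a suspicion.

Your equivalent of growing the fungus alone is to raise both genotypes germ-free. Wild-type IL-18 then falls almost to nothing, exposing any that the mutation sustains. Have heterozygous embryos transferred to germ-free mothers, and intercross the offspring. Your variant might itself need microbial ligands, so keep age- and sex-matched SPF groups alongside. Assay whole colon from all four groups together, and look for a mutant excess of the 18 kDa cleaved form that grows when the microbes are gone.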